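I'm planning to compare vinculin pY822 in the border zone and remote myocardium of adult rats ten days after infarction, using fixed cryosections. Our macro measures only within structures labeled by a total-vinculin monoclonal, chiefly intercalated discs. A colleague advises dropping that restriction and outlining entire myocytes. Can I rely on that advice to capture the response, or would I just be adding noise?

Yes, you can rely on it. One to two weeks after infarction, pY822 in the rat border zone increases in the cytoplasm as well as concentrating at intercalated discs. Outlining entire myocytes captures both pools, while your macro would miss much of the cytoplasmic rise.

Deal with noise through controls. Run single stains, omit the primaries on one section, and treat another with phosphatase, which tests phosphate dependence but not protein identity. Take your cutoff from the negatives, then compare border and remote cells using all the signal above it, regardless of vinculin overlap.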